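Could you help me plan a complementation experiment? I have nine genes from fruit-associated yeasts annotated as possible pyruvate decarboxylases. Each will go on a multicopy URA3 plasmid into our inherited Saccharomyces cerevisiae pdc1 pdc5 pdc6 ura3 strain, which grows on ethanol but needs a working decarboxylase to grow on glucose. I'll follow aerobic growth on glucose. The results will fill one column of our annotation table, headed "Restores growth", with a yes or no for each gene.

Your strain will do as it is. Inherited deletion hosts cause trouble when growth rates are used to rank enzymes, because a host that caps growth can make weak and strong decarboxylases look equal. Your table asks only whether growth returns. Even slow rescue stands out against an empty vector that gives none, so run an ordinary complementation test.

1. Verify the nine constructs by sequencing. Prepare the same vector with native PDC1 as the positive control and with no insert as the negative control.

2. Transform all eleven plasmids, selecting on ethanol medium without uracil. That lets you recover transformants whether or not their inserts work.

3. Pick three independent transformants per plasmid and grow them in selective ethanol medium.

4. Wash the cells to remove carried-over ethanol, and adjust all suspensions to the same density.

5. Spot them on selective glucose plates. Spot the same suspensions on selective ethanol plates to confirm that you delivered living cells. Put both controls on every plate.

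6. Incubate aerobically at 30 °C and inspect daily. Keep the plates for several days after the PDC1 spots appear, so that slow rescues have time to show.

7. Accept the run if PDC1 grows on glucose, the empty vector does not, and everything grows on ethanol.

8. Restreak the positives on glucose. If only one transformant of a gene grows, or you see just a few isolated colonies within a spot, retransform and test that gene again.

Enter "yes" for each gene whose transformants reproducibly grow on glucose, however slowly, and "no" for each that behaves like the empty vector under these conditions.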